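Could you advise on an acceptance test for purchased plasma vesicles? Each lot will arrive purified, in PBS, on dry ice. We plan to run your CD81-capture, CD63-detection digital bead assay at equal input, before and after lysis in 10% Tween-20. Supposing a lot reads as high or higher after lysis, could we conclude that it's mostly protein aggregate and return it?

Your test treats resistance to a treatment as proof of identity. That is risky whenever the readout needs only a sturdy piece of the original, since such pieces can withstand more than people expect. In splicing research, surviving the detergent Empigen is often taken to mean that a protein touches RNA directly. Yet one complex locks on so firmly that even its indirectly attached members stay.

The mechanism differs, but you'd be making a similar inference. Our instrument registers anything with CD81 and CD63 together, including the remains of a real vesicle, so you might return your best lots.

That result wouldn't establish aggregation. Tween-20 can increase the signal from purified plasma vesicles, approaching threefold at 15%, probably by producing more pieces with both markers. The size of that gain is only thinly documented.

Base your control on sonication instead. Keep a matched aliquot cool, add no detergent, and sonicate for about 20 minutes, which should bring it close to the blank. Set the time for your instrument with a series up to 30 minutes, and if possible assay each protein singly to confirm that any drop isn't just antigen damage.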